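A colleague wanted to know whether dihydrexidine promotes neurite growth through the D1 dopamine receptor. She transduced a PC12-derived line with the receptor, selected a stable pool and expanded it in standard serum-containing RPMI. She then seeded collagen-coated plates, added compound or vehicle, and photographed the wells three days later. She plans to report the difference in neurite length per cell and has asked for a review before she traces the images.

Her vehicle wells are unlikely to represent unstimulated cells. PC12-derived cells release dopamine, and once they carry D1 they extend neurites without added agonist, apparently by stimulating themselves. Stable selection does not remove this behavior. Subtraction cannot recover response range that is already used up, so an active compound could look inactive.

I recommend repeating the experiment with 10 µM haloperidol present during growth and plating, ideally from transduction. The day after plating, she should wash thoroughly, since leftover antagonist would oppose dihydrexidine. Washout alone lets the background return, so both vehicle and agonist wells then need 10 µM reserpine throughout to deplete dopamine. After 48–72 hours, the response is length per cell with reserpine plus compound, minus that with reserpine plus vehicle.

She should also include 10 µM SKF81297 under reserpine to show that the cells can still grow neurites. These doses come from one engineered line, and self-stimulation is inferred from drug effects. Comparing untreated D1 and parental cells will reveal how large her own background is.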